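From surface staining alone, I would have said that human T cells lose the receptor TIM-3 as they expand in culture. Today's reading explains that the total can actually rise, with much of it held indoors, so to speak, where antibodies outside an intact cell cannot bind. A stain measures only what it can touch.

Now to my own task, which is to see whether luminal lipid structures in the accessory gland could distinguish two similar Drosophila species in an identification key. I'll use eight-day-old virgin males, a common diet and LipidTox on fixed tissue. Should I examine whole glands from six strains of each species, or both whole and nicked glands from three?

My target is enclosed too, and a tighter enclosure would look like a lack of it. The gland wall takes the place of the cell membrane, and the lumen that of the cell interior. Since the wall can stop dye in one species but not its relative, my key might say "lacks lipid structures" of a fly that has plenty. Cells can be opened with detergent, but that could strip out my lipid, so I need a needle.

I'll take three strains and both preparations, because intact negatives would be unknown even across six. I'll stain at 1:50 for an hour and image secretion remaining beside the nick. "Absent" enters the key only if that stays dark, LysoTracker Deep Red agrees, and label-free imaging shows no matching structures.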